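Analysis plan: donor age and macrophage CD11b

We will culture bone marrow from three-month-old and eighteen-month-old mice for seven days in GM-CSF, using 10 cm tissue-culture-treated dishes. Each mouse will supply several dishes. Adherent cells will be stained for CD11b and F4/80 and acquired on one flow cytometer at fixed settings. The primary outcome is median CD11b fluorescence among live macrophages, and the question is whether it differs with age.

Samples will qualify for analysis only if digestion was timed and unwarmed. Rinsed dishes will receive 4 mL of Accutase for ten minutes at room temperature. Detached cells will go into cold medium with 10% serum and be pooled with the remainder, gently scraped into cold PBS.

We will not move stubborn dishes to 37°C, because warm Accutase reduces CD11b staining. Cells from young and old mice might lose different amounts, which could create or conceal an age effect despite uniform handling.

Because this timing has only limited supporting data, sister dishes from both ages will be scraped after 15 minutes in EDTA on ice. For each mouse and marker, we will calculate R = median intensity after Accutase / median intensity after EDTA, using matched live gates. If R falls short of one by more than replicate variation at either age, we will repeat both groups with shorter digestion or EDTA. We will also compare viability and subset frequencies, which either harvest can affect. Only then will we compare ages, with the mouse as the unit.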